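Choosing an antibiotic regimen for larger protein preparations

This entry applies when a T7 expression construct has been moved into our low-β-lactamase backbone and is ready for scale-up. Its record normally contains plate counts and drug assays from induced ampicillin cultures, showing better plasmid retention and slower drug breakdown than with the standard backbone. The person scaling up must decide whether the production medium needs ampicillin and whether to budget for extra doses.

1. Before ordering drug, test both backbones with and without ampicillin, induced and uninduced. Slower breakdown does not establish that the drug caused better retention, which can improve equally in antibiotic-free medium.

2. Plate at induction, every few hours through harvest, and overnight, because loss may merely be postponed.

3. Divide selective counts by plain counts. Use plates that kill the host but recover all carriers, possibly 20 µg/mL, so that weak resistance is not scored as loss.

4. Compare the new backbone's retention advantage between media. An unchanged advantage is independent of selection and probably reflects cheaper marker production, though this is unproven. A reduced advantage implicates selection.

5. Measure how long the drug remains inhibitory, because half-lives predict this poorly.

6. If retention at harvest is equally good without ampicillin, do not justify the starting dose by retention. It may still exclude sensitive contaminants at inoculation.

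7. Test extra doses separately and measure yield before paying for them. Replenishment may sustain selection, but better retention need not produce more protein.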